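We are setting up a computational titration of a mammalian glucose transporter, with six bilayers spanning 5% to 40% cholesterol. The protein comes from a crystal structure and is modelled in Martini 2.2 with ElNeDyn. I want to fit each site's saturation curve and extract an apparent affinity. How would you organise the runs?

I would establish that each site stays intact before fitting anything. A buried side chain can rotate toward the lipids while the elastic network keeps the helices in place. You could then obtain a smooth curve for a wrongly shaped pocket, with affinity biased either way. The evidence is narrow, covering one position in another transporter family, so test your own system.

Run a few microseconds at low and high cholesterol. For bulky residues near each site, especially aromatics, monitor the distance from the terminal bead to a core backbone bead against the mapped crystal value. Call a lasting outward turn artificial only when experimental structures and atomistic simulations support an inward position.

Give those residues alone a harmonic restraint at the reference distance. Estimate its stiffness as RT divided by the atomistic variance. At 310 K, a standard deviation of 0.05 nm gives about 1000 kJ/mol/nm².

Launch all six compositions from the correct orientation, keeping identical restraints throughout production. Recheck the distances, fit the curves, and report unrestrained controls alongside them.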